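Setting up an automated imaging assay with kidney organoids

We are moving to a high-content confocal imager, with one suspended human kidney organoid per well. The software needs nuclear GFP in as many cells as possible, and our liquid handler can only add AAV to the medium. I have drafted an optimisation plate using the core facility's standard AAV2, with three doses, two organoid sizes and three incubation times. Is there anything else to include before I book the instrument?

Make the first plate a capsid comparison, with AAV6 as your favourite. Every well in your draft shares a capsid that labels these cultures weakly. On human renal epithelial monolayers, expect AAV6 to reach the great majority of cells, AAV2 around one in ten and AAV9 fewer still. Flat cultures have no core to penetrate, so smaller organoids are unlikely to close that gap. Receptor use might explain it, although that is untested.

1. Obtain your nuclear GFP cassette in AAV6 and AAV2, plus AAV9 if convenient. Reserve wells without vector, and include renal epithelial monolayers if you have them.
2. Dissociate and count sibling organoids, and count a spare monolayer well.
3. Start at 100,000 vector genomes (vg) per cell. Multiply that by the cell count and divide by the titre in vg/mL to get the dispensing volume in mL.
4. Dispense straight into the medium, keeping mature organoids intact and floating, one per well of a low-adhesion 96-well plate.
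5. Image at 72 hours. Dissociate some replicates for flow cytometry, and score the positive percentage of live single cells with gates set on the no-vector wells.
6. Examine the centres of the others with confocal stacks, or sections if the signal fades with depth. A bright shell can conceal an unlabelled interior. Use LTL and PODXL staining to assess proximal tubules and podocytes separately.
7. Repeat with your final assay construct, and settle on the lowest dose that covers enough cells without reducing viability or raising injury markers.

AAV6 can make organoids fluoresce almost throughout, but that expectation rests on limited imaging evidence. It does not establish a percentage, equal coverage of lineages or lack of toxicity. If you later deliver something complex, such as a base editor split between two vectors, editing may stay in single-digit percentages despite widespread GFP. Measure that outcome directly over several weeks.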